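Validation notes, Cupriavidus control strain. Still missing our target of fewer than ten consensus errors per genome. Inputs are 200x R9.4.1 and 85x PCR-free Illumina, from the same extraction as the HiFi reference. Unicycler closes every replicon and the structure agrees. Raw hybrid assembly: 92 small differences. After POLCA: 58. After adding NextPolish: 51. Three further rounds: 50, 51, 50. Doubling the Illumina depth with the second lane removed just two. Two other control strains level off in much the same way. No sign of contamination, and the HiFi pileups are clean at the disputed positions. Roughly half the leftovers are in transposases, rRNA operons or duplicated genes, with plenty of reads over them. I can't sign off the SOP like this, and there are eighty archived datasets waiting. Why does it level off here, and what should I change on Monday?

The plateau most likely comes from Unicycler's short-read-first design, with no long-read polishing afterwards. It builds an Illumina graph in which near-identical repeats collapse, then uses long reads to bridge them. The structure comes out right, but individual copies can inherit the wrong bases. POLCA and NextPolish struggle to repair these because the informative reads map to whichever copy already matches best. That explains why neither depth nor extra rounds help.

On Monday, run Medaka once on the raw Unicycler assembly, using the model matching your basecaller, then four NextPolish rounds. The original 85x is plenty. Expect errors to jump after Medaka, possibly into the thousands, so never stop there. Long reads can repair individual repeat copies, while the errors they add are mostly homopolymer indels that short reads readily remove. This could well get you under ten.

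Score the final assemblies, with and without Medaka, against HiFi with dnadiff, counting repeat and unique positions separately. If I'm right, the repeat errors should largely disappear. The other half of the leftovers need a look in IGV. Low mapping quality would indicate more repeats, while low Illumina depth in GC-rich stretches could let Medaka's errors survive and would mean relying on better long-read consensus. Wherever both Illumina and nanopore contradict HiFi, settle it by Sanger sequencing.

If you're still at ten or more, reassemble from long reads first. Filter lightly with Filtlong, dropping reads under 1 kb and the worst 5%, and run Flye with --nano-hq for Guppy 5 or later SUP calls, or --nano-raw for older ones. Polish as above, or follow Medaka with Polypolish, using bwa mem -a on each read file separately, and Pypolca with --careful. If raw signal survives, it's worth rebasecalling with the R9.4.1 SUP model.

Failing that, replace Flye alone with an Autocycler or Trycycler consensus. Homopolymers inside repeats may survive even that, in which case the options are R10.4.1 or HiFi resequencing, or a separately justified R9 specification with those regions masked.

Before signing off, require all three controls to pass with fixed versions and settings. Then batch the eighty through the same pipeline, grouped by basecaller model, flagging any with shallow or patchy Illumina coverage. If you switch to Flye, Hybracter would automate this once validated on the controls, and its Plassembler step recovers small plasmids that Flye can lose. Either way, use Unicycler for datasets below about 25x long-read depth and flag those too.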